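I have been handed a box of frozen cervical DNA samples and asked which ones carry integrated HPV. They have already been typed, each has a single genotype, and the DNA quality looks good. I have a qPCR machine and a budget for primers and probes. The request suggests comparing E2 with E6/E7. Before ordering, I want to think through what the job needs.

What would actually make my ratio fall? A break or deletion has to interrupt the stretch I amplify. A virus opened in L1 could keep E2 whole, and I would call it episomal. Scattering short targets across E1 and E2 would not rescue that sample either.

So I need coverage from E1 to the end of L1. I will order five type-specific probe assays, each 1–2 kb, for E1, E2, E4/E5, L2 and L1, with minimal gaps. My E6/E7 reference must be comparably long, or shearing will fool me. Each gets separate wells, extra extension time and a standard curve to check efficiency.

One break may lower only one tile, so I will divide the lowest count by E6/E7. My working calls are integrated under 0.1, mixed from 0.1 to 0.9, and presumed episomal above that. Replicated intact controls will tell me whether 0.9 needs lowering.

I could still miss full-length tandem integrants or those buried under plentiful episomes, and deleted episomes could give false positives. I will flag high-load negatives and budget for some junction sequencing.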